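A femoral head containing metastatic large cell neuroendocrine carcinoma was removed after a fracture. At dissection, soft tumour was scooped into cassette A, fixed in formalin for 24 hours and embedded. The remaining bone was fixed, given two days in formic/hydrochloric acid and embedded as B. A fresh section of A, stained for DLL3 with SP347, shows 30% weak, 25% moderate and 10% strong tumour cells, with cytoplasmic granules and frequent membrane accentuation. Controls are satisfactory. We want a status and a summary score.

The colour in a cell reflects the antigen it contained, how much remained detectable after processing, and any signal that processing introduced. Prolonged formic/hydrochloric acid treatment can alter both of the last two, reducing true staining and adding membranous staining to negative cells. That is why membranous-only staining after such treatment is indeterminate.

The tissue in A was separated before any acid was used, so neither change can have occurred. Its staining can be taken as expression in the ordinary way, including the membrane accentuation that accompanies the granules.

To summarise it, give each tumour cell a grade of 0, 1, 2 or 3 for absent, weak, moderate or strong staining. The mean grade is the sum of each grade multiplied by the fraction of cells that have it. Multiplying by 100 turns those fractions into percentages and gives the H-score:

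H = 1 × percent weak + 2 × percent moderate + 3 × percent strong.

Here H = 30 + 50 + 30 = 110, out of a possible 300. Averaging discards location, so record the pattern alongside it. After a second reader checks the score, report A as DLL3-positive, with granular cytoplasmic and membranous staining in 65% of tumour cells.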